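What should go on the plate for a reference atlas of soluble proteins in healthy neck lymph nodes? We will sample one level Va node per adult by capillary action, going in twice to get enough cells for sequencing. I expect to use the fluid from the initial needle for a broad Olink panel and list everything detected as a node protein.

Build the atlas on the second needle's first flush. In these nodes it carries more soluble protein signal than the initial needle's, and donors resemble each other more closely. Repeat passes are said to look red sometimes, but a needle of blood alone gives a weaker signal and misses hundreds of proteins found in the aspirate.

Use ultrasound and a fresh 23G needle for each entry. Wash each through four times with 1 mL of ice-cold PBS, one tube per wash. After 5 minutes at 400 g, freeze the supernatants individually at −80°C. Combine only the cells, because later washes would dilute your best fluid.

Detection alone should not earn an atlas entry. Completely fill an identical needle from the donor's finger prick, process it alike, and withhold the node label from anything that fails to exceed it. Proteins seen only in the aspirate probably come from the node or its lymph, though puncture damage could release some, so avoid calling them secreted. Plate two samples per donor: the second pass's first flush and its matched blood.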